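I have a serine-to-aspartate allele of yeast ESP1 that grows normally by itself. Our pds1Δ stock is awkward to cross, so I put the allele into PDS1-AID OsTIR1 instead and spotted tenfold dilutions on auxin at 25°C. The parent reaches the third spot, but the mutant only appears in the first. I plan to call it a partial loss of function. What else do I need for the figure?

You need a control for direction, because your allele could be hyperactive. Unlike a deletion, a degron can leave some securin and make cells sick from too much separase activity.

Spot the degron parent carrying centromeric wild-type ESP1 beside an empty-vector control, with and without auxin, at a dose that allows weak control growth. If added ESP1 worsens growth on auxin, your mutant's sickness indicates increased activity, and a weaker allele should improve growth. If it rescues or does nothing, you cannot use that reading. Returning to pds1Δ would not decide this, since either kind of allele can aggravate it.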